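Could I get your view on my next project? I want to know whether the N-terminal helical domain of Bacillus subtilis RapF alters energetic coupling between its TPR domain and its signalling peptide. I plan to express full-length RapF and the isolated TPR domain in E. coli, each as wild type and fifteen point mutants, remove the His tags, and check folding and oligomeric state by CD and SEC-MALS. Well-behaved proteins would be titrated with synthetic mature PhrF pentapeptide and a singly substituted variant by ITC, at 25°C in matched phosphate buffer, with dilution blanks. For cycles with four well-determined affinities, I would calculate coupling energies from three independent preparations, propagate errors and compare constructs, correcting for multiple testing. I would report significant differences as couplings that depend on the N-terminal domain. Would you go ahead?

Each coupling energy comes from four affinities, and each affinity depends on what is really in the cell and syringe. On the protein side, truncation could expose surfaces that cause misfolding or association, but CD and SEC-MALS screen for that, and the tags are removed. Matched buffer and blanks handle mixing heats, while phosphate contributes little ionisation heat. Requiring four well-determined affinities keeps unmeasurably weak binding out of the cycles.

Now we turn to the peptide. Mature PhrF is QRGMI, so it begins with glutamine. A free N-terminal glutamine spontaneously cyclises to pyroglutamate, losing ammonia and its positive charge, and phosphate promotes this reaction. Rap proteins grip the peptide's free amino terminus within the TPR pocket, so the product will probably bind much more weakly. Conversion could become appreciable over hours to days in solution, and some may be present on delivery. Methionine oxidation is also possible, but is less pressing in clean buffer.

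Neither weighing nor amino acid analysis would reveal the cyclisation, and dilution blanks would not correct it. We would overstate the active titrant concentration and obtain a convincing curve with an affinity that is too weak. A constant inactive fraction cancels within a cycle, but a fraction that grows between titrations does not. As a rough estimate, losing 30% shifts a binding energy by 0.2 kcal/mol, comparable to a modest coupling. The variant may also convert differently, especially if its substitution replaces the glutamine. Three protein preparations sharing ageing peptide stocks could therefore reproduce a false difference between constructs.

I would go ahead with two precautions. First, keep both peptides as dry, frozen, single-use aliquots, dissolving them and matching the pH just before titration. Second, measure the intact fraction in syringe samples by LC-MS with UV quantification, watching for a 17 dalton loss and repeating runs with appreciable conversion. I am confident the chemistry is a real risk, though less sure of its size under your conditions.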